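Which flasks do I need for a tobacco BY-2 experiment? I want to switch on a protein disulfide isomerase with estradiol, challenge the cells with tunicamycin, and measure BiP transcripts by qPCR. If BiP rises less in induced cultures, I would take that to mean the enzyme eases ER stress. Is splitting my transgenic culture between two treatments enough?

Most people would start with that split, but it mixes the enzyme's effect with estradiol's. In Arabidopsis seedlings accumulating MEcPP, estradiol alone dampens ER stress markers. That isn't established for BY-2, but controlling for it is cheap.

Give replicate parental and transgenic flasks estradiol or matched solvent, then stress them all. Using Ct(reference) − Ct(BiP), subtract the parent's estradiol response from the transgenic response, and test the genotype × estradiol interaction by two-way ANOVA. Credit the construct only with the difference between those responses.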